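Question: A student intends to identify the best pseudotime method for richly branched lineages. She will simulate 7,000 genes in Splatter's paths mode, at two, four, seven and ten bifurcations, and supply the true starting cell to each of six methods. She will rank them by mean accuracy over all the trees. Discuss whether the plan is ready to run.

Model answer: A wrongly chosen root would ruin the orderings, but supplying the starting cell removes that risk.

The untested assumption is that synthetic data resemble their blueprint equally well at every size. If the resemblance weakens with size, errors made by the generator get charged to the methods under test.

Her blueprint is the labelled tree, and her larger simulations are liable to bring supposedly remote branches together. The overall mean would favour methods that tolerate this, and she would mistake that for skill with rich lineages.

The plan is not ready, because Splatter's paths mode doesn't enforce divergence. Short-circuits become commoner with added bifurcations and affect methods unevenly. She should view embeddings coloured by true branch and quantify overlap, for example by the unvalidated measure of how many nearest-neighbour edges, as a fraction, join branches sharing no branchpoint. She should average only over levels where overlap is rare, list the rest separately, and confirm the ranking on similarly screened PROSSTT trees.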